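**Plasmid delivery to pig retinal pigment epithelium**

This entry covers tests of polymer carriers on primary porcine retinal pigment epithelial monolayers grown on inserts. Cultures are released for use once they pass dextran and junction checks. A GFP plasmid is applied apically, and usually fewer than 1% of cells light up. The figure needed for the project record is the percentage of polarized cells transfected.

Score each positive by its position in confocal side views.

1. Stain nuclei, ZO-1 and cell outlines, then image the full height, because barrier checks miss unpolarized cells on top.
2. In XZ and YZ, tally positives sharing the junctional belt separately from those above it. Counting the uppermost layer favors the latter.
3. Report integrated positives as a percentage of integrated cells, since these represent the epithelium.
4. Check undosed inserts, earlier time points and apical washes before dismissing overlying positives, because cells transfected within the sheet may have been expelled.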